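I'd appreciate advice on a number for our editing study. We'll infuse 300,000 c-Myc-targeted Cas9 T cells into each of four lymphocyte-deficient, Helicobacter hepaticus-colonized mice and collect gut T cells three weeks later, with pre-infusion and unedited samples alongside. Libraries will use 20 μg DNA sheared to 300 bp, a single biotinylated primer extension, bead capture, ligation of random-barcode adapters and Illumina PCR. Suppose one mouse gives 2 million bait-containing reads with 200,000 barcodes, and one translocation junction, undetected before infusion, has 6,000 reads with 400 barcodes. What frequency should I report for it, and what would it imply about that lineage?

Report 0.2% of recovered bait alleles, from 400 of 200,000 barcodes. If each carrier has one translocated allele and both c-Myc alleles are recovered about equally, that is roughly 0.4% of the sampled cells. It implies that a lineage carrying the junction has expanded substantially in this mouse.

The read fraction, 0.3%, includes uneven PCR amplification. Your single primer extension makes at most one copy of each template, and barcodes are attached before PCR, so each barcode represents an original molecule. After the usual merging of barcode sequencing errors, 400 barcodes therefore mean roughly 400 carrier cells. The input comfortably supports this, since 20 μg is about 3 million mouse genomes, and you recovered around 3% of their bait alleles. Counting error alone gives a 95% interval of about 0.18 to 0.22%.

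An identical junction at an arbitrary partner site most likely descends from one founder. One cell among 300,000 rising to about 1 in 250 is roughly a thousandfold gain in share. The gain would be smaller if that cell divided before infusion, or if the partner is a recurrent Cas9 off-target site where the same join formed independently.

Its absence before infusion is unsurprising. At similar depth, a single founder's frequency would yield only about 0.3 barcodes, so you cannot infer that the translocation arose in the mouse.

The expansion also does not establish that the translocation gave a growth advantage. T cells proliferate strongly in lymphocyte-deficient hosts, and Helicobacter-reactive clones can come to dominate the gut, carrying any rearrangement along as a passenger. Describe it as a translocation-bearing clone that persisted and expanded in one of four mice. A case for a driver would need more, such as independent junctions at the same partner locus repeatedly expanding across animals.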